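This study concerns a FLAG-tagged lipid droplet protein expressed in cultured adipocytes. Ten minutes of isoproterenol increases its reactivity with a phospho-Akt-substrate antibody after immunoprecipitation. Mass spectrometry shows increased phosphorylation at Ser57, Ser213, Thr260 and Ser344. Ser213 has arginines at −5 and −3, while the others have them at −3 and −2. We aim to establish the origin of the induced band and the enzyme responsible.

**Prediction.** S213A will retain an induced band, of unspecified strength. All four residues are candidates because the antibody tolerates partial motifs. Testing only the full match would leave any remaining signal unexplained. This prediction has limited, qualitative support and will be tested directly.

**Comparisons.** Wild type, four single mutants, cumulative combinations and the quadruple mutant will each receive vehicle or isoproterenol. Phospho-signal will be divided by FLAG signal. The endpoint is each mutant's isoproterenol-minus-vehicle difference divided by that of wild type.

**Decision rules.** A combination that lowers induction to background implicates that set, provided the protein still reaches droplets and functions there. Restoring residues one at a time will test which are detected. If the quadruple mutant still responds, we will examine regions missed by mass spectrometry. A band in S213A will not count against phosphorylation of Ser213.

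**Confirmation.** Site-specific antibodies, each validated on its mutant, will be applied to endogenous protein. Kinase assignment will rest on forskolin, insulin, and PKA and Akt inhibitors, with established substrates monitored in parallel.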